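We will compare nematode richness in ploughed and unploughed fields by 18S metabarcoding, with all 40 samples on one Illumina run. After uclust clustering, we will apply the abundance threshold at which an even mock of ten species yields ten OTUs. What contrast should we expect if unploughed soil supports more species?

Review: Run-to-run variation, the standard objection, does not arise with a single run.

However, the acceptance limit is derived from uniformly strong examples, and such limits penalise valid cases unlike them. Drug modellers who keep only receptor models with the familiar ligand pose can similarly discard their best screener.

If the extra nematodes are scarce, I would expect your threshold to shrink or erase the contrast. This is a suspicion carried over from bacterial 16S work.

Do not tighten the filter just to obtain ten OTUs. Begin mildly, borrowing the 16S convention of 0.005% of total reads, and tabulate the field samples blind at cutoffs on both sides to see whether credible nematodes are lost. If the mock stays several times too rich, examine it for chimeras and contamination, and replace uclust with UPARSE, mothur or a denoiser, checking that the surplus falls.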